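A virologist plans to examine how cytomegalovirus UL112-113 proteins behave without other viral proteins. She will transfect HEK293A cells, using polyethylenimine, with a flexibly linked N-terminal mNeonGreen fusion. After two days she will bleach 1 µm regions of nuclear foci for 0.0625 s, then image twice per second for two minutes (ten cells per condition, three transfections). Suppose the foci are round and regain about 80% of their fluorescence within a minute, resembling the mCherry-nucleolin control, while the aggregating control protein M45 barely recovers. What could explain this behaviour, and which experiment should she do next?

Round foci that regain 80% of their fluorescence within a minute contain mostly mobile protein. The poor recovery of M45 shows that the assay distinguishes an aggregate, and argues against spontaneous fluorophore recovery as the explanation if it carries the same tag. The natural reading is that UL112-113, which combines self-association with extensive disordered regions, forms liquid-like condensates without other viral proteins.

The tag could in principle supply the interactions that hold the foci together. However, mNeonGreen is a good monomer and is attached through a flexible linker, whereas UL112-113 oligomerises on its own. The tag would need appreciable self-affinity at nuclear concentrations to create this behaviour, so it is an unlikely cause.

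A more relevant limit is that recovery measures exchange. A 1 µm bleach may cover much of a focus, and protein binding reversibly to an existing nuclear scaffold could also recover within a minute. Roundness favours a liquid without settling the matter. Transfection may also raise concentrations above those in infection, which limits extrapolation but does not undermine the finding that the protein can form dynamic assemblies.

Liquid–liquid phase separation is therefore the likeliest explanation. The next experiment should be live time-lapse imaging of the same construct across a range of expression levels, with frames every second or so when foci approach each other. Liquid droplets should appear above a threshold nuclear concentration, fuse, and relax into a single sphere while conserving their combined fluorescence. Scaffold-bound protein would be expected to fill a limited set of sites without this behaviour. Fusion and rounding are the expected results, after which droplet formation by purified protein would test whether host components are also dispensable.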